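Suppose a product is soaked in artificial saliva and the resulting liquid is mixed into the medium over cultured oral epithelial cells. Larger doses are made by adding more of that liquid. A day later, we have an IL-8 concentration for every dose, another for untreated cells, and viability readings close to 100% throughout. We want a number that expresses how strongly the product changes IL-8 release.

Each dose delivers both product and saliva. Write M for IL-8 in medium, B for matched blank saliva and E for extract. Then E/M = (B/M) × (E/B). The usual ratio, E/M, equals the product effect, E/B, only when B/M is one. Yet 5–20% saliva, even without protein, can lift B/M as high as roughly 15 in viable monolayers, while 3D tissues appear much less responsive. That factor is uncertain and varies with recipe, cytokine and model, so measure it. Titrate blanks, choose a combination keeping B/M within a preset tolerance, fix that saliva percentage across doses, and report E/B alongside B/M.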